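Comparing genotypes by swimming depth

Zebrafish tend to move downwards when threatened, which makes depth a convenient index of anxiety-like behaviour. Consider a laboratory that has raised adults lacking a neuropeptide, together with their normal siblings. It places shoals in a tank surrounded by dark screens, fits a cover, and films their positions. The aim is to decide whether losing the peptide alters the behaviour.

This design needs a second arrangement, with the same tank standing open in mid-room. Screens can abolish a mutant's pronounced bottom-dwelling, plausibly by sheltering it, yet other mutants rise to the surface only when screened. Normal siblings may respond to neither change and so give no warning.

Film every genotype both ways, score all three thirds of the water per shoal, and compare the mutant-minus-sibling difference between arrangements. Accept a negative only when both intervals exclude a meaningful effect. Masking is documented only narrowly, and single-fish novel tank tests provide a cross-check.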